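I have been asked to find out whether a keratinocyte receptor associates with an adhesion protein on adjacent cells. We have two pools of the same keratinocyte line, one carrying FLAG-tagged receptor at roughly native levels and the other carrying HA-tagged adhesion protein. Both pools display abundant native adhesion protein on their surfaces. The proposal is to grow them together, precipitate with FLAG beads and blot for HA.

Could this layout miss a real complex? That can happen when a bait needs the partner in its own membrane before it can catch another copy from next door. Putting the two proteins in separate populations then removes a component, and the remedy is to add partner to the bait cells.

But my receptor cells already have plenty of the adhesion protein on their surface, and the receptor is not in great excess. Nothing has been removed, so there is no reason to transfect more. HA is made only by the other pool, which means it already identifies the neighbour's copy. I will run the experiment as proposed.

I will co-culture the pools for 48 hours, precipitate FLAG, and probe inputs and precipitates for both tags. Parental cells grown with the HA pool will show bead background, and lysates combined from separately grown pools will show association after lysis. If HA per unit of recovered receptor exceeds the combined lysates and the background is clean, I will report association between cells. Otherwise, I will report it as undetected under these conditions.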